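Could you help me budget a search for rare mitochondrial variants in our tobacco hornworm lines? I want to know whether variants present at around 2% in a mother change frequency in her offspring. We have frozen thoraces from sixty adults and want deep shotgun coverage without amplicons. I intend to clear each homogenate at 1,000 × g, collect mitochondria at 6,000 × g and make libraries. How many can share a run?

Your depth depends on changing which pellet you sequence. Plenty of moth nuclear DNA escapes 1,000 × g, so expect your 6,000 × g pellet to give no better coverage than whole tissue. Use that spin to remove nuclear material, then **collect mitochondria from its supernatant at 13,000 × g**. These forces rest on one species, so try intermediate spins of 2,000, 4,000, 6,000 and 8,000 × g on spare thoraces. Choose the best final mitochondrial-to-nuclear qPCR ratio with adequate yield, then set samples per run from a pilot's mitochondrial read fraction.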